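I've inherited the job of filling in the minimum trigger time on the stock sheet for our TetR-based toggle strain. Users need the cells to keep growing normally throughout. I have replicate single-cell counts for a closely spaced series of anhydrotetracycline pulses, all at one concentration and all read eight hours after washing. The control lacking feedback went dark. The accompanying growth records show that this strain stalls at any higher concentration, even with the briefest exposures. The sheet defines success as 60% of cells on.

These counts arise because inducer disables a repressor long enough for feedback to take over in some cells. When the dose has room to rise, a time series at one concentration can badly overstate the shortest pulse. Ours has no such room: even brief stronger treatments stop growth, so the series already used the highest acceptable dose.

I'll simply read off the first duration at which the replicates reach 60%. That goes on the sheet with the concentration, the observed fraction and the eight-hour delay before reading.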